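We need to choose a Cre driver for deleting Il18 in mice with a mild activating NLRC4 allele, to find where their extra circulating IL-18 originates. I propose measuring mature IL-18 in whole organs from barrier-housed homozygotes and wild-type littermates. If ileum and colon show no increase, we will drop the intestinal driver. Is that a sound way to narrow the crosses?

No, because you could discard a relevant tissue. In one such NLRC4 line, colonized whole intestine can show no clear increase, although an excess appears in germ-free mice, whose wild-type controls have almost no gut IL-18. Your line might do likewise.

Measure serum alongside the organs, and blot colonic epithelium for precursor and mature IL-18. If your choice still hinges on gut maturation, compare both genotypes germ-free and colonized, remembering that a germ-free excess cannot identify the source in colonized mice. Keep the intestinal driver even if the homogenates match.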